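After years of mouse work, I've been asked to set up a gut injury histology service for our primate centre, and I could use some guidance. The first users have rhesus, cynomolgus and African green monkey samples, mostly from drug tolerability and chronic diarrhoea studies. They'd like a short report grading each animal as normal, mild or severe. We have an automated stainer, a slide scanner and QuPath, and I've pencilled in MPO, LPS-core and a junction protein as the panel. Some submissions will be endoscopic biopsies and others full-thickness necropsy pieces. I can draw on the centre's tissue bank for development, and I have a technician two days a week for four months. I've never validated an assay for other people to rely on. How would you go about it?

I'd anchor grades to a pathologist's H&E assessment and validate each species separately. Healthy green monkey colon can be rich in LPS and MPO, so rhesus cutoffs could grade it as injured. Check your colony's baseline, and judge by change from it and epithelial continuity.

1. In month one, agree grade definitions and select about 20 normal and 10 injured animals per species, spanning severities and specimen types.
2. In month two, optimise MPO, LPS-core and claudin-3 with positive, isotype and no-primary controls. Standardise formalin fixation at about 24 hours.
3. In month three, set QuPath thresholds by species and gut segment, measuring only mucosa so biopsies and necropsies are more comparable.
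4. In month four, lock the settings and test held-back cases blind, aiming for weighted kappa above 0.7. Repeat a subset across three runs.

Include a multi-tissue control block in every run and request pre-dose biopsies. Where reference animals are scarce, report descriptively without grading.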